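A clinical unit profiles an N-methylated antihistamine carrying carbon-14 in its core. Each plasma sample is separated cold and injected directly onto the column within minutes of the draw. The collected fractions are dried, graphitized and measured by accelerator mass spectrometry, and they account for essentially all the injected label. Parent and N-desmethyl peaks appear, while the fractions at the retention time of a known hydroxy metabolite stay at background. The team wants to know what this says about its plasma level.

Each peak in a radioprofile arises from the label present in one chemical form at the moment of separation. Let H and D be the circulating amounts of the hydroxy and N-desmethyl metabolites, and let f be the fraction of H converted to D before that moment. Then:

Observed H = (1 − f)H

Observed D = D + fH

These sum to H + D for any f, so radioactivity recovery cannot reveal conversion. When repeated extraction, evaporation and reconstitution precede separation, f can approach one for a labile metabolite. A missing peak then calls for LC-MS of fresh, minimally processed plasma.

In this unit, cold plasma reaches the column within minutes, with no storage or extraction. The workup that would raise f never takes place. Drying and graphitization follow separation, when chemical change can no longer move label into another metabolite's fraction.

With f effectively zero, the observed amounts equal H and D. The team should read the profile as usual, reporting the hydroxy metabolite as below the detection limit at the sampled times and the N-desmethyl metabolite as measured.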